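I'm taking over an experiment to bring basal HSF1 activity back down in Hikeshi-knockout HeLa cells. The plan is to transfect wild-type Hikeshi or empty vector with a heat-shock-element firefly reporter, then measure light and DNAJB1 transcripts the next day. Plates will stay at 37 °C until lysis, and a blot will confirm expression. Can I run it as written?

Accidental heat shock is the obvious worry, but the temperature is held until harvest.

What gives me pause is trusting a blot when success depends on movement. DAAM1 can seem inactive when summoned to the membrane, probably because actin won't let it go. Here, overexpressed Hsc70 would be marooned too: without its carrier it misses nuclear HSF1 and raises the light, possibly by steadying cytoplasmic luciferase.

But that failure needs the import route to remain broken, and what I'm adding is the carrier itself. Restoring Hikeshi lets the cells' own Hsc70 into the nucleus, which simply making more chaperone wouldn't achieve. I'll run the plan unchanged, and count a fall in both luminescence and DNAJB1, relative to empty vector, as rescue.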